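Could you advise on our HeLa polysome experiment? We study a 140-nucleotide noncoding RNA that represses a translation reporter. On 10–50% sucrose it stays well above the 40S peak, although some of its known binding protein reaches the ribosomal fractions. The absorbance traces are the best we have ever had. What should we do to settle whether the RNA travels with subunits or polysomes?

A gradient shows only the interactions that outlast lysis and centrifugation, and ribosomes can stay intact while shedding a labile passenger. The mismatch between your RNA and its protein points that way.

Set up cycloheximide-treated cells with 0, 0.5, 1, 2 and 3% methanol-free formaldehyde in serum-free medium, for 10 minutes at room temperature. Please keep the high doses, because you may need about 2%, well beyond customary mild fixation. Stop with 100 mM glycine, wash cold, add detergent lysis buffer and sonicate on ice for five rounds of 10 seconds at about 30% output. You will still have polysomes. Clear, filter and run your gradients, then digest fractions with proteinase K in sarkosyl buffer for an hour at 42°C and an hour at 55°C before extraction.

Plot the percentage of your RNA at 40S or heavier against dose. Work where it levels off, or just below where lysis deteriorates, as the optimum may not transfer between RNAs. Expect to sacrifice those sharp traces, and assign peaks by rRNA.

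Before reporting comigration, make sure the protein accompanies the RNA, eIF3 still peaks at 40S, and an unfixed tagged-RNA pulldown recovers more ribosomal protein than the tag alone.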